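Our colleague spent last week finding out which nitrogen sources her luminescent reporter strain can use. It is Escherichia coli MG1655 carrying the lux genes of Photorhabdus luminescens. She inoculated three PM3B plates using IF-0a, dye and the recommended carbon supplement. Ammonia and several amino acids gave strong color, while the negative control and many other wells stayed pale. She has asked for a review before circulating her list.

The usual approach is to suspend cells in IF-0a and read pale wells as unused substrates, and its weakness is that it assumes the fluid suits the organism. For Photorhabdus, that assumption reportedly fails: IF-0a suppresses growth and respiration, making false negatives likely. Nitrogen plates for that genus should be set up in ammonium-free M9 with 20 mM D-mannose. Ammonium is also a poor positive control there, as the strains examined could not use inorganic nitrogen.

The cells in these wells are E. coli. The lux genes encode light production, and the host retains its own nitrogen assimilation and its ordinary tolerance of the fluid. The strong ammonia response fits this, showing that the cells respire well when given nitrogen they can use.

Her protocol is appropriate, and no repeat in another fluid is needed. She should compare each curve with its own plate's negative control, keep the sources that are consistently higher across the three plates, and circulate the list as nitrogen sources that support respiration under these conditions.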